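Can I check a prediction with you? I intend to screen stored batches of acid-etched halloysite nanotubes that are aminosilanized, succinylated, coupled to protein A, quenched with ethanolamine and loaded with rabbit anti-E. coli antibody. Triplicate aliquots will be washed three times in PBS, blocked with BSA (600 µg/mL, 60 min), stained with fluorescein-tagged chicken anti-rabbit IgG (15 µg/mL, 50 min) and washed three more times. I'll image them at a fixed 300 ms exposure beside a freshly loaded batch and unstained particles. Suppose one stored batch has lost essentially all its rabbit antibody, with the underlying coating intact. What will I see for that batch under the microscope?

The depleted batch differs from the fresh one in two ways: it lacks rabbit IgG, and its protein A sites are now vacant. Background from those sites would not cancel between batches, and unstained particles would not reveal it. Many mammalian secondary antibodies would be captured through their Fc regions, making an empty batch glow. This secondary is chicken IgY, however, which does not bind protein A appreciably. The vacant sites should therefore stay unlabelled.

Direct adsorption to the clay is the other plausible source of signal. Etched halloysite is porous and has a large surface area, and the unstained control does not measure sticking either. To disguise antibody loss, though, adsorption would have to approach the specific signal from a fully loaded surface. These tubes have been succinylated, coated with protein A and quenched, and that coating is intact. Remaining carboxylates make the surface mostly negative, which discourages binding of a negatively charged, fluorescein-labelled antibody in PBS. BSA also arrives first, at forty times the secondary's mass concentration, and three washes follow staining. Some residual sticking or trapping within large clumps is likely, but brightness comparable to the fresh batch is not.

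Any intrinsic fluorescence or scattered light from the particles should be similar across batches and will appear in the unstained sample at the same exposure.

The depleted batch should therefore look dark or only faintly green at 300 ms, close to the unstained particles and clearly dimmer than the freshly loaded batch. The tubes and their aggregates will still be visible in bright field, with perhaps a weak glow from the thickest clumps. Comparing aggregates of similar size, the screen should correctly identify the batch that has lost its antibody.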